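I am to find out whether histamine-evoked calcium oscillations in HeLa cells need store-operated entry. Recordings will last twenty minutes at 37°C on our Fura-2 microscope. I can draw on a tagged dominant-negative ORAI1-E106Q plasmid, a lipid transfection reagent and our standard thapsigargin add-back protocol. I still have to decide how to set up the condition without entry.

The convenient route interferes with a working protein while leaving it in place. That usually makes an activity smaller, and whether smaller means silent depends on what is listening. I'm reminded of peptide-presenting proteins mutated so that T cells should ignore them. Some still activate the cells, probably because even an impaired ligand satisfies so sensitive a detector.

My sensitive detector would be the oscillator, which reuses much of its calcium and only needs its losses replaced. If the mutant let a little through, I might report that histamine spiking needs no entry at all.

With carbachol, E106Q can flatten the HEK293 add-back while only partly inhibiting oscillations, apparently through influx too small to see. In HSG salivary cells it largely stops them. For HeLa and histamine, then, I have only a suspicion, but a flat add-back won't settle it.

I'll titrate histamine until most controls oscillate in 2 mM calcium, then record control and mutant cells with and without 5 µM Gd3+, adding ORAI triple knockouts if obtainable. I'll score frequency and the fractions oscillating, plateauing or not responding. Only if the mutant's spiking matches the zero-entry reference will I call its block complete.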